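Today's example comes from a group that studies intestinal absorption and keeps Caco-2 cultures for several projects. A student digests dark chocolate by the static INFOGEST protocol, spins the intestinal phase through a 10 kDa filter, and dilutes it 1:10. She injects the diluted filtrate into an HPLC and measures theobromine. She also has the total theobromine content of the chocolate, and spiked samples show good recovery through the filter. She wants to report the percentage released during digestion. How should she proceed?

Her peaks arise from theobromine that dissolved during digestion and passed the filter. Had she put this filtrate on Caco-2 monolayers, we would worry, because 10 kDa filtrates can cause leakiness despite normal viability, and 3 kDa is generally gentler. Reports vary between laboratories, so you would check that by measuring electrical resistance. But her sample goes straight into an instrument, and there is no barrier to damage. She keeps her filter, corrects for dilution and digest volume, divides the released amount by the total, and multiplies by 100.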